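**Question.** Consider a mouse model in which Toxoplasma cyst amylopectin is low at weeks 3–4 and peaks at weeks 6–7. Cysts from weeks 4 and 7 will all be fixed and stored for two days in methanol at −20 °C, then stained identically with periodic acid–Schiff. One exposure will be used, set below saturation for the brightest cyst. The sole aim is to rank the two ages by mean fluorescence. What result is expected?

**Model answer.** Clipped highlights might ordinarily hide a difference, but the chosen exposure prevents them.

Light output is serving as a measure of content after a preserving treatment, and such treatments can change the output themselves. For reasons unknown, methanol-fixed and methanol-stored cysts are dimmer than those given 4% paraformaldehyde for 30 minutes and kept in phosphate-buffered saline at 4 °C. That misleads when cysts are graded against fixed thresholds or compared across fixation methods.

This experiment asks only for the order of two identically treated groups. Both will be dimmed, but week 7 should still exceed week 4. Paraformaldehyde and cold buffer are the choice when strong signal is needed, whereas trends across infection survive methanol, so the ranking can be carried out and interpreted as proposed.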